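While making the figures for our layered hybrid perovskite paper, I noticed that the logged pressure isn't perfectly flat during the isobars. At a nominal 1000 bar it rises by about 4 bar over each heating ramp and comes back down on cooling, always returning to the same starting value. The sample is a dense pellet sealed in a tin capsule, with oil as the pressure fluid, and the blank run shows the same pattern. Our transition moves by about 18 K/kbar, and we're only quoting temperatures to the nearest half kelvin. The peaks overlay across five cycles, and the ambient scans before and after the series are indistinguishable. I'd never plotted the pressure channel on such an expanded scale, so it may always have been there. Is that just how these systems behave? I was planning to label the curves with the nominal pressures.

Yes, that's normal, and labeling the curves with the nominal pressures is fine. The oil expands as the cell warms, raising the pressure slightly, and contracts again on cooling. The matching blank and the return to the same starting value are just what you'd expect from a leak-tight system.

At 18 K/kbar, 4 bar shifts the transition by only about 0.07 K, well below your half-kelvin rounding, so there's nothing to correct or repeat. One sentence in the methods covers it: "Pressures are nominal; thermal expansion of the oil caused a reversible variation of about 4 bar per ramp at 1000 bar, equivalent to less than 0.1 K in transition temperature."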